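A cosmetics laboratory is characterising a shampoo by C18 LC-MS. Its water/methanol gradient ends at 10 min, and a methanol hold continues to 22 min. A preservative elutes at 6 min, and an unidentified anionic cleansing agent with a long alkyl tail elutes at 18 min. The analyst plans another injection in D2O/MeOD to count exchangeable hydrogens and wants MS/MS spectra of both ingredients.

**Would ±0.4 min windows catch both ingredients?**
They would probably catch only the preservative. In deuterated eluents, surfactants from the hold can elute up to about 10 min earlier, sharpening near the gradient's end.

**Where should you acquire and match the cleansing agent?**
Cover about 8–20 min, from two minutes before the gradient ends to beyond its usual time. Inspect 10–13 min first.

**Why keep the window so wide?**
Some late compounds do not move, and evidence across columns is thin. Narrow it only after running late surfactant standards in both eluents.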